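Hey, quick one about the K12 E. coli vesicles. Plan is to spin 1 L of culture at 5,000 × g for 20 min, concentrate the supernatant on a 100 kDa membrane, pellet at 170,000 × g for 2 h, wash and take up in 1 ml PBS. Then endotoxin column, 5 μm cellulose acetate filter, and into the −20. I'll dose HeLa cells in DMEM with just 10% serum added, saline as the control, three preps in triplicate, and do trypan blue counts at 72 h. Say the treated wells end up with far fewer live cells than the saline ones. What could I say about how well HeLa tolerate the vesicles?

Let's follow what travels with the vesicles. A litre of dense culture holds roughly 10¹² bacteria. Even if the first spin removes 99.99%, we have about 10⁸ left. The 100 kDa membrane retains them, and the ultracentrifuge pellets them with the vesicles, including during the wash. The endotoxin column may trap some, but it doesn't sterilize. That leaves the filter, and E. coli, at about 1 by 2 μm, passes readily through 5 μm pores. Freezing at −20 °C will kill some, but we would need it to kill essentially all of them.

Now we put the survivors into DMEM with serum and no antibiotics at 37 °C. K12 is harmless to us, but it grows well there, and we can't count on complement in culture serum to stop it. At roughly one doubling every 30 to 60 minutes, even a handful can overrun a well within a day or two. They consume glucose and acidify the medium, killing HeLa well before our 72-hour count. The saline wells receive no bacteria, and all three preps share the same flaw, so the result could look very reproducible.

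Could residual free endotoxin be responsible instead? HeLa generally respond weakly to extracellular LPS, so it is a much less likely cause of a large loss.

We therefore couldn't say how well HeLa tolerate the vesicles. The likeliest explanation for far fewer live cells is bacterial overgrowth, probably with cloudy, yellow medium and rods visible under the microscope. We should filter the cleared supernatant at 0.45 or 0.22 μm, pass the final prep through a sterile 0.22 μm filter, and confirm that at least a dose's worth gives no growth on LB agar or in cell-free medium over 72 hours. Then we quantify the vesicles after filtration and run a dose series. A loss that persists with sterile preps would support toxicity or growth inhibition by the vesicle preparation.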